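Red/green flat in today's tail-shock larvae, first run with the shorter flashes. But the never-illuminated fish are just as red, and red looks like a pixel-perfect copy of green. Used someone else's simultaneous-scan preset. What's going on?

You are almost certainly seeing green fluorescence bleeding into the red detector. In a simultaneous scan, the 488 nm laser excites the bright green form while the red channel collects its emission tail. That makes red a fixed fraction of green and flattens the ratio, even in fish that never saw violet. These images can't yet tell you whether the shorter flashes worked.

1. Confirm it on a never-illuminated fish by turning off the 561 nm laser and leaving 488 on. If the red image persists, it is bleed-through. With 561 alone, that fish should be nearly dark apart from skin, pigment and yolk autofluorescence.
2. Reload the settings from one of your own successful image files, or set up sequential tracks. Use 488 nm excitation with collection around 500 to 550 nm, then 561 nm with collection around 580 to 650 nm. Make sure 488 is off in the red track and 405 is off throughout, since it would convert the fish as you scan.
3. If the copy persists, check the detector assignments and export. Numerically identical pixel values mean that the same channel has been saved or loaded twice.
4. Reimage today's larvae as soon as you can. Conversion is irreversible and the red protein is lost only gradually, so the experiment is probably recoverable today and possibly tomorrow. Keep them in the dark meanwhile, and use identical settings for shocked, light-only and never-illuminated fish. A spare larva given a long violet exposure makes a useful positive control.

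If the fish are gone, estimate the slope of red against green in the background-subtracted, never-illuminated images, then subtract that fraction of green from every red image. This requires matching settings and unsaturated pixels, and weak conversion may still be lost in the noise.

Only revisit the flashes if clean sequential scans still show little conversion. In that case, add trials to restore your previous total exposure and run the old flash length alongside. Short flashes can also end before CaMPARI2 is most convertible, so try starting them 500 to 750 ms after the shock, checking against your current timing because that lag doesn't hold in every preparation.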